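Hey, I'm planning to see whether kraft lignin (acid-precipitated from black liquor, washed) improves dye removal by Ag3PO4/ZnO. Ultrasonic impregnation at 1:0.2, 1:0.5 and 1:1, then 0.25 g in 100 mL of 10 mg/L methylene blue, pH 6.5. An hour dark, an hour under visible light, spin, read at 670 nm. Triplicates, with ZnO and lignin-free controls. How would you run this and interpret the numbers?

Leftover salts and sulfide could in principle affect dye uptake or form Ag2S, but acid precipitation drives off most sulfide and washing removes most salt. Even 1% residual salt gives only about 12 mg/L at your highest loading. The remaining sulfur is mostly bound within the kraft lignin you're testing, so I wouldn't expect impurities to explain an improvement.

Adsorption by lignin should be substantial. Each flask has 1 mg of cationic dye and roughly 40–125 mg of lignin, so uptake of about 8–24 mg/g would remove it all.

I'd read absorbance initially, after the dark hour and after illumination, keeping matched flasks dark for both hours. Include lignin alone, illuminated dye alone and dye-free supernatant blanks. If the dark step removes nearly everything, use less solid.

Report total removal as 100 × (1 − final/initial concentration), split into dark uptake and additional removal under light. Higher total removal than lignin-free Ag3PO4/ZnO means lignin helps; faster light-driven loss, after allowing for the dark flasks, supports improved photocatalysis too.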